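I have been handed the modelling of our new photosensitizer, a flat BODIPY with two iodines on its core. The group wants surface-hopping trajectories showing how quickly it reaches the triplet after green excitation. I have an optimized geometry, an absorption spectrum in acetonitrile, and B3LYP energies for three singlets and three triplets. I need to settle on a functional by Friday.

Those six states are probably all ππ*, coupled by only a few cm⁻¹. Their strong spin–orbit partners are iodine lone-pair (nπ*) states, perhaps 2 eV above S1. These have charge-transfer character, so B3LYP can fit my spectrum while putting them over 1 eV too low. I'll run ADC(2) for ten singlets and ten triplets, adding roots until both iodines' nπ* states and the C–I σ* states appear. Then I'll match B3LYP, M06-2X and BHLYP states by orbital character, discard functionals that badly underestimate these levels, and keep the strongly coupled ones in my trajectories.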